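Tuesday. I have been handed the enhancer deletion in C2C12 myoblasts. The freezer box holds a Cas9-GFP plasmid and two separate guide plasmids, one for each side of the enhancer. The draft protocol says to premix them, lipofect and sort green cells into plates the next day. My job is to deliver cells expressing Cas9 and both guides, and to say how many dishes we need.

Green only tells me about Cas9. Premixing gets lots of DNA inside, but entry does not ensure expression, and perhaps half of expressing cells will miss something. Raising the dose would probably just cost viability. I will add a blue reporter to one guide plasmid and a red one to the other, compensate on single transfections, and draw each gate from a sample lacking that plasmid. Only live singlets with all three colors get plated. I have no figure for myoblasts, so a trial dish's triple-positive yield will set the dish count.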